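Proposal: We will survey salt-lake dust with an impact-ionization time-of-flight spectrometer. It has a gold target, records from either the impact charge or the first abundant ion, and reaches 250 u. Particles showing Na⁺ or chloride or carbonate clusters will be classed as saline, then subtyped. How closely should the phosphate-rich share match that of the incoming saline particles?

Review: The entry criteria are fixed, but the recorded window varies. When a criterion becomes unavailable, losses fall on the candidates that depended on it, and the survivors look misleadingly uniform. Biochemists meet this when screening cell extracts for binding proteins: a selective binder can score just under threshold, probably owing to background from other proteins, and no follow-up of the hits recovers it.

Your vulnerable candidates are phosphate-rich particles whose recording starts on Na⁺, leaving neither that line nor the qualifying clusters. I suspect their share will come out low. In Cassini's dust analyzer, this probably causes a nearly threefold underestimate, but that figure rests on few grains and may not transfer.

Please log trigger modes, cut impact-triggered spectra off just above 23 u so that only heavier peaks remain, and see which still classify as saline. Also search rejected ion-triggered spectra for phosphate. If it is selectively lost, compare subtypes only among impact-triggered spectra, restricting the denominator too, and measure your own correction factor.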